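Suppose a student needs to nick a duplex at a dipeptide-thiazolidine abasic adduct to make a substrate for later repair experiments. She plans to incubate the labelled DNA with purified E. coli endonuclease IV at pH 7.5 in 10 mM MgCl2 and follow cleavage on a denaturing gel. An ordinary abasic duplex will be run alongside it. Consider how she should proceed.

What would most people try first?

They would use the standard buffer, take a time course and include a no-enzyme control.

When does that choice mislead?

It misleads with human APE1, which barely cuts this adduct at 10 mM MgCl2 and pH 7.5 but incises it slowly at 0.1 mM and pH 6.8. Exonuclease III has the same preference.

Does she need different conditions?

She does not, because her enzyme is endonuclease IV, which cuts the adduct in standard buffer. She should keep her planned conditions and incubate until the adduct band is gone.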